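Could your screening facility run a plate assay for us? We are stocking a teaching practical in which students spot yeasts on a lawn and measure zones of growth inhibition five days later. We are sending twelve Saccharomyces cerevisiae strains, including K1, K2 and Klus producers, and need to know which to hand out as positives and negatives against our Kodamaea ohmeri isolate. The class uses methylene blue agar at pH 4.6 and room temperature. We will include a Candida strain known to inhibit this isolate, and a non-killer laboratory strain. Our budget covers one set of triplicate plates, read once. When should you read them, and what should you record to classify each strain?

The students will measure growth inhibition after five days on pH 4.6 methylene blue agar at room temperature. These strains therefore need to behave predictably under those conditions, and with only one reading available, the natural choice is day five.

If I read the plates carefully that day and the class still found that our positives did nothing, what would explain it? My first suspect would be that I had counted the wrong thing. Methylene blue marks dead or damaged cells, so a spot can have a convincing blue rim while the lawn grows right up to it. That would suggest killing but leave students nothing to measure. This seems a real possibility, although recording staining and clearing separately deals with it.

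Timing could also mislead me, since Kodamaea might grow back over an early zone. An earlier reading would catch that activity, but a zone that vanishes by day five is useless for this practical. The medium worries me little, because mild acidity and room temperature generally suit these toxins. I cannot assume that K1, K2 or Klus producers inhibit another genus, but the Candida will help distinguish inactive strains from a failed assay. The non-killer will show whether crowding or nutrient depletion alone thins the lawn.

I would read the triplicates once, on day five, using the lawn density and spotting method the class will use. For each spot, record the width of the clear zone in millimetres from colony edge to lawn, note blue staining separately, and take a photograph with a scale. Hand out as positives the strains with readily measurable clearing on all three plates, and as negatives those with neither clearing nor a blue rim. Leave out inconsistent and stain-only strains. Accept the results only if the Candida inhibits and the laboratory strain does not. I am confident in this timing, though much less sure that any Saccharomyces will qualify, in which case the Candida becomes your class positive.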